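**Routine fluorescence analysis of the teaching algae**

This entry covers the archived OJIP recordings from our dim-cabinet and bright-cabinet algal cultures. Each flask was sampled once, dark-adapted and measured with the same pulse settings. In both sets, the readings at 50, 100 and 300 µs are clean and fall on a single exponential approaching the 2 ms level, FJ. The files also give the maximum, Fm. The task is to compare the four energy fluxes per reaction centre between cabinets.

1. Use the standard JIP-test for these files. It misleads when growth conditions change excitation sharing between photosystems, which shows as a sigmoidal start and calls for multiplying fluxes by 1 + C. Our rises are exponential in both sets, so the curvature constant C is zero and the multiplier is one.

2. Calculate φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50). Keep the 50 µs origin, because the factor of four converts a 250 µs interval to a slope per millisecond.

3. Take trapping as TR/RC = M0/VJ. The slope can be used directly because there is no early lag to flatten it.

4. Derive ABS/RC = (TR/RC)/φ, ET/RC = (TR/RC)(1 − VJ) and DI/RC = ABS/RC − TR/RC. These all scale with trapping, so they need no adjustment either.

5. Summarise each cabinet using one value per flask, since each is a separate culture. Mention the exponential rise in your report so that readers can see why treating the units as independent was reasonable.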